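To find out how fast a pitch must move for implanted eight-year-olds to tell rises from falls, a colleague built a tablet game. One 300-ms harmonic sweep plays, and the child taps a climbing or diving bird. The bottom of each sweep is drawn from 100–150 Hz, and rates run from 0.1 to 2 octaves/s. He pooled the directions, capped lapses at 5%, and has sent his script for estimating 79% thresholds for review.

Rebuild the game as an odd-one-out task in which all three sweeps cover the same F0 range. A parent bird sings a rise or fall, two chicks sing its copy and its reversal in random order, and the child taps the chick that differed. Draw a new base only between trials.

The present game lets children choose the climbing bird whenever a sound is high. Randomizing the base does not stop them, and simply adding faster sweeps could make matters worse, because steep falls reach higher and get called rises.

Faster sweeps are nevertheless needed. Implanted children's thresholds are roughly 2.5 octaves/s, beyond his maximum. Practice at 11 until 16 of 20 answers are right, then shuffle doubling rates from 0.17 to 11, with ten trials per rate and direction. These values are provisional, so adjust the range for each child.

Children often level off far below perfect. Replace the lapse cap with a Gaussian prior of 0 ± 30%, and fit separate Weibull curves by target direction. Lower the criterion to z(P_rising) + z(P_falling) = 0.77, where z is the inverse normal. Mark curves that never cross as unmeasurable.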